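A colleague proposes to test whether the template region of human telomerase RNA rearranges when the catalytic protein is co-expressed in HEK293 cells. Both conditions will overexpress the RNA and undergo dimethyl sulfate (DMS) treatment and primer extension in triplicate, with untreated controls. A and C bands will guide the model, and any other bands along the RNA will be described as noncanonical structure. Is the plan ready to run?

The replication and the A/C modeling are sound, but the description of the other bands needs revising. Most reproducible U stops in this setting coincide with pseudouridine, which probably reacts with DMS more readily than uridine does. Calling them noncanonical structure could create a feature that isn't there. Findings vary between labs, so the proposal needs a direct check of its own.

Add primer extension mapping after treatment with the carbodiimide CMCT and alkaline stripping, using RNA unexposed to DMS. Include a sample without CMCT and a CMCT-treated unmodified transcript. A site is a probable pseudouridine when the treated cellular RNA stops there and neither control does. Sites shared with a control remain unassigned, while those with no stop may reflect local environment.

The U bands should stay in the comparison, since a co-expressed partner can diminish them. A 1.5-fold normalized difference is worth reporting, though it does not demonstrate binding there.

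I recommend proceeding once the mapping is added and the U stops are provisionally described as possible pseudouridines.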